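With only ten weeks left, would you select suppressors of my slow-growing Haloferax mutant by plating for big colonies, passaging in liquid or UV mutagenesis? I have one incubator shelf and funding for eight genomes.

I'd plate for big colonies, without UV. Spontaneous suppressors usually carry very few mutations, so eight genomes can give you an interpretable answer, and plates deliver independent clones in little space.

Start 12 to 16 small cultures from separate, typically small colonies, and freeze the parent. Plate each at several densities, roughly ten thousand to ten million cells per plate, since the best density depends on how much the mutant grows. Include wild type for size comparison. Assuming H. volcanii, use 45°C and the medium where the defect is clearest. Bag the plates to prevent drying and salt crystals, and check them from day four to day fourteen.

Keep one suppressor per culture to avoid siblings, restreak twice, and confirm faster growth alongside the parent. The restreaking matters because Haloferax is highly polyploid and new alleles need time to segregate. Also check by PCR, with sequencing if necessary, that the original mutation remains and no wild-type copies are present. Do this on the parent now, since residual copies can masquerade as suppression.

As insurance, passage the same cultures at 1:100 whenever they grow up. Liquid is better when the improvement is too modest to see on plates, although it also selects for general adaptation, so passage two wild-type cultures alongside. If you have no large colonies by week three, plate these enrichments. I'd use UV only if neither shows promise by week four, aiming for 10 to 50% survival with recovery in the dark to prevent photoreactivation. The extra mutations will make causes harder to identify.

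Aim to send DNA by week six, from the parent and seven independent suppressors, and confirm the provider's turnaround now. If you end up using the enrichments, send both parents, four suppressors and a clone from each passaged wild type instead, and treat genes hit in both backgrounds as probable general adaptations. At 50 to 100x coverage, look for genes or pathways hit more than once, and include mixed calls and copy-number changes. That leaves time for analysis and Sanger sequencing of the best gene in your spare isolates, though reconstructing a suppressor will probably run beyond the ten weeks.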